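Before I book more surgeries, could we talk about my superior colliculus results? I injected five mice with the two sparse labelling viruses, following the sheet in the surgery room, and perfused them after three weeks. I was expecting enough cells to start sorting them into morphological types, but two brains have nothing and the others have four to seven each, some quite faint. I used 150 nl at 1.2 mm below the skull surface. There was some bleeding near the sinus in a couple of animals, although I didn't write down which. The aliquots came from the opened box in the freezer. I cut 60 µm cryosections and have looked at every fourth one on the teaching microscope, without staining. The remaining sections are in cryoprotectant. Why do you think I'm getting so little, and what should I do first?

My best bet is that you're undercounting. Every fourth section means perhaps 16 to 28 cells in the positive brains, and unstained fluorescence hides faint ones. Hold off on surgeries and work through these:

1. Immunostain the remaining collicular sections for your reporter, including the blank brains, and use a confocal or good epifluorescence microscope.
2. Find the needle tracks. At 1.2 mm below the skull you may be shallow, and sinus bleeding can spoil an injection. If you missed, measure from the brain surface and move slightly lateral.
3. If placement is good but cells remain scarce, pilot fresh aliquots, since diluted driver keeps poorly. If this is Flpe Supernova, check which region the sheet was written for, as some cell types need far more driver. Compare the current driver concentration with 10 and 100 times more, keeping the amplifier unchanged.

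For morphological typing, cut future brains at 150 to 200 µm to preserve more dendrites.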